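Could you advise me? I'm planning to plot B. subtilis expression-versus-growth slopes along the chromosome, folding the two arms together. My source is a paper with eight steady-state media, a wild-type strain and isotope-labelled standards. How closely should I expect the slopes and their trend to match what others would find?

Your precision will be estimated within one experiment, and that omits whatever would change if the experiment were done anew. PCR sizing of long DNA repeats is similar: a trace shows persuasive peaks that move in the next reaction, possibly because few molecules amplify.

Your paper is that one trace. Expect roughly one gene in three to slope the other way in another study, through noise or perhaps real regulation. The chromosomal trend could come out flattened or even backwards.

I'd add every other wild-type, steady-state dataset whose growth rates span twofold or more. Fit log copy fractions dataset by dataset, then take each gene's inverse-variance weighted mean slope. Recalculate the trend from about 100 random draws of conditions at several sizes. If it keeps sharpening up to the full set, you're probably still underestimating it.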